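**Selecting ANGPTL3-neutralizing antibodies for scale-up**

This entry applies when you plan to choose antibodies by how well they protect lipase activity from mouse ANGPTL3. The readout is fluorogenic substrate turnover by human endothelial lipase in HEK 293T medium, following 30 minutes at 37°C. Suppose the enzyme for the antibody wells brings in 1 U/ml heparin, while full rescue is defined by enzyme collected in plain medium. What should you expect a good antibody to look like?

Expect good and useless antibodies to look alike. That much heparin already blocks ANGPTL3, and it can speed enzyme decay, so every candidate may seem to give incomplete rescue. Set up the screen as follows.

1. Prepare one enzyme pool with 0.1 U/ml heparin and use it at 0.008 U/ml final. This matters most, because it leaves inhibition for an antibody to reverse.
2. Use that pool for the full-rescue reference too. The trace's influence on half-life is uncertain, so it must be equal everywhere.
3. Keep the pool chilled, then warm all wells for the same 30 minutes at 37°C. Cold slows decay, but it also weakens inhibition.
4. Run each antibody with and without ANGPTL3, alongside an antibody-free pair. Within each pair, calculate 1 − (activity with ANGPTL3 / activity without), which cancels shared decay.
5. Confirm clear inhibition in the antibody-free pair, since rescue is meaningless otherwise. Then scale up the antibodies that bring inhibition closest to zero.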